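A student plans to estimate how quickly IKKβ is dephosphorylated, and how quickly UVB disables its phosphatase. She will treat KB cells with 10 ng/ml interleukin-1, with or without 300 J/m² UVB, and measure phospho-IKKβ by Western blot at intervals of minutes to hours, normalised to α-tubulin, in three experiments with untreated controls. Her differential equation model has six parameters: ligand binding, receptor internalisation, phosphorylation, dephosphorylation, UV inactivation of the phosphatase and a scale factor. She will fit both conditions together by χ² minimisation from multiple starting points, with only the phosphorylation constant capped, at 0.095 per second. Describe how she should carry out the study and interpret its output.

Let's start by drawing what informs each rate. The rise in phospho-IKKβ reflects binding and phosphorylation, the fall reflects dephosphorylation once receptors have gone, and the extra signal remaining after UVB reflects phosphatase loss. We therefore want samples at roughly 0, 2, 5, 10, 15, 30, 45, 60, 90, 120 and 240 minutes, with both conditions on the same blot and within its linear range.

Now we ask whether the cap could dictate the answer. A constant of 0.095 per second corresponds to about ten seconds at full receptor occupancy, much faster than our sampling. The fit may well reach that cap, because the blot can hardly distinguish fast from faster. Binding, internalisation and the scale factor can shift to compensate. To move our two target rates substantially, however, the cap would have to reshape a decline lasting tens of minutes to hours, when little phosphorylation is still occurring. We expect that effect to be small.

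Could we confuse slow receptor removal with slow dephosphorylation? From one curve we could, but the joint fit helps. UVB acts on the phosphatase in this model, so the timing and height of the sustained signal provide a separate constraint. Signalling receptors would have to persist well into the decline to blur the estimates seriously, which a fit would reveal as broad or competing solutions.

So she should proceed as planned, weighting residuals with a smoothed error estimate, checking that the best starts converge, and obtaining profile-likelihood intervals. Refitting with the cap a few times higher and lower will document its influence. We expect a transient with interleukin-1 alone, a sustained signal with UVB, and usable estimates of both target rates. She should report them as effective cellular constants under this model, with half-times of ln 2 divided by each, and should not present a phosphorylation constant sitting at its cap as measured.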